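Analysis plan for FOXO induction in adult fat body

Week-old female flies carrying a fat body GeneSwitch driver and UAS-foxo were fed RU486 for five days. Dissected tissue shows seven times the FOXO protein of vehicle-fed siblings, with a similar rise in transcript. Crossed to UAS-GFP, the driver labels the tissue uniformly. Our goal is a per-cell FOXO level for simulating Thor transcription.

We will first immunostain FOXO in identically treated flies, because uniform GFP does not guarantee uniform FOXO, and both bulk assays average over cells. Counting every DAPI-stained nucleus, we will measure each fly's fraction f of cells exceeding a vehicle-derived threshold. A shift of the whole population justifies using sevenfold. Otherwise, assuming comparable cells and unchanged nonresponders, responders get 1 + (7 − 1)/f times baseline, which is nineteenfold if a third respond. We will then simulate responders and nonresponders separately and average the outputs in proportion to their numbers.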